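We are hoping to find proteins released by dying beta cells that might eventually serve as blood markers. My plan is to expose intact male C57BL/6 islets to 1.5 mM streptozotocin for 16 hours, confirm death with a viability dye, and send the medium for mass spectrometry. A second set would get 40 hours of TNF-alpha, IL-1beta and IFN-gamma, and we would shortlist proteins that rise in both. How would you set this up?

Both of your treatments kill non-beta cells too, so shared hits could come from any islet cell. That streptozotocin dose kills almost the entire islet, and the cytokines can kill about half. With 1 mM streptozotocin for 16 hours, the loss is specific to beta cells.

Before collecting for proteomics, test fresh 0.5, 1 and 1.5 mM against vehicle. In parallel wells, count living beta and non-beta cells using a beta-cell reporter, viability dye and counting beads. Build your shortlist from a dose that depletes only beta cells, and use the cytokine medium only as supporting evidence.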